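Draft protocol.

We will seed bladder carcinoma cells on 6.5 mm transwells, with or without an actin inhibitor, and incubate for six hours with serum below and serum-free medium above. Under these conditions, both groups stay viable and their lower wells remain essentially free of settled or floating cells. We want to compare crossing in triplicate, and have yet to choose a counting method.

Comments. Staining the membrane would leave a compartment unexamined, which causes bias if some of the target collects there. Clearing debris from worm extracts, for instance, can remove membrane-bound protein and mimic a fall in abundance. In transwells, cells can cross and drop off, especially over days with serum on both sides, so an actin inhibitor would often call for counting the lower well. Here that well stays empty in both groups, and the underside holds essentially every cell that crosses. The standard method is adequate.

1. Lift the inserts gently and swab their upper faces.
2. Fix the membranes and stain with crystal violet.
3. Count about eight random underside fields per insert.
4. Compare the groups, treating each insert's mean as one replicate.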